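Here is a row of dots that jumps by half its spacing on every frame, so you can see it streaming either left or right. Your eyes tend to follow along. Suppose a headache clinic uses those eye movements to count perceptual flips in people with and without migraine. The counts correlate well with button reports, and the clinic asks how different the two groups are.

They are probably more different than they look. Nystagmus counts tend to flatter slow switchers and shortchange fast ones, even when correlations approach 0.9. A constant trickle of false alarms plus a fixed share of misses would do that, so don't assume brief percepts are being filtered out.

The evidence is slim, so check for yourself. Show both groups real reversals at several rates, and regress detected rate on real rate. Then subtract the intercept from each person's score and divide by the slope. Use separate lines if the groups' errors differ, because that can also inflate a gap.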